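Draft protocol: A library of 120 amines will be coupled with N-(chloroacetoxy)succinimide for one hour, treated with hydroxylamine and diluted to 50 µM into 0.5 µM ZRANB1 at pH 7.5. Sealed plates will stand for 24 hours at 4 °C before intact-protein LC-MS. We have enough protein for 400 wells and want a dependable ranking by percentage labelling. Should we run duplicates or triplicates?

Comments: Every replicate will inherit the same residues from the preparation. When such a residue weakens detection, it does so in every copy, and averaging cannot undo it. Blood extracts assayed for oxidised glutathione read consistently low after dichloromethane treatment, probably because traces of solvent inhibit the measuring enzyme.

Your inherited reagent is hydroxylamine, which can take away ZRANB1's protein signal. Destabilisation is the likely but unproven reason, and tolerance in related enzymes offers no assurance. Triplicates could spend 360 wells on percentages calculated from noise, leaving true binders unranked. Allocate the protein this way instead:

1. Spend twelve wells on triplicates of DMSO, hydroxylamine alone, quenched amine-free mixture and unquenched amine-free mixture. After the full incubation, inspect absolute intensity as well as adducts.
2. If hydroxylamine lowers the intensity, delete the quench, as long as protein in the unquenched blank remains largely unmodified.
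3. Screen in duplicate, with DMSO-only and reagent-only wells on each plate. Reject multiple labelling, and rank within one quench condition.
4. Use the remaining protein to confirm the leading hits as purified compounds.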